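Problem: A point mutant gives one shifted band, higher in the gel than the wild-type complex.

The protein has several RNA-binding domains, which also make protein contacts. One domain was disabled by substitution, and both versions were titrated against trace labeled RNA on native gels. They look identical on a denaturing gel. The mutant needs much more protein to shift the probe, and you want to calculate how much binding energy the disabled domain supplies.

Likely cause: The mutant may bind as a multimer. Weaker binding can accompany a larger complex, and a single band need not be 1:1. Domains left without RNA may associate, although this is unproven.

What to do:

1. Rerun the variants together from subnanomolar to micromolar protein, marking the wild-type complexes with low and high concentrations.
2. Most importantly, size the complexes by gel filtration at three or more protein concentrations spanning the transition, since charge and shape also move bands. A steady peak suggests a defined complex, while rising mass suggests multimerization.
3. Immunoblot the fractions, and run RNA alone and protein alone. Resolve ambiguous sizes by light scattering.
4. Add increasing unlabeled RNA to preformed complexes. A faster complex suggests that extra protein is redistributing. Direct probe release fits either a 1:1 complex or a stable oligomer.

Assign ΔΔG = RT ln[Kd(mutant)/Kd(wild type)] to the domain only if stoichiometries match. Otherwise, report apparent Kd values with sizes, and cross-check with isolated domains or deletions verified to be monomeric.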